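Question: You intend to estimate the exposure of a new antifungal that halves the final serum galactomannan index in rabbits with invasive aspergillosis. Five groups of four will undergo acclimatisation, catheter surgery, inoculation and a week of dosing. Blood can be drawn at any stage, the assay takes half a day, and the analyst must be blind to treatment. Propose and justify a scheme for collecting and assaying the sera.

Model answer: The design attributes a marker's final level to disease and treatment alone. Where individuals can have a high level independently of both, their responses cannot be read. A baseline identifies such individuals, but it prevents their loss from the study only if it is examined before they are committed.

Some uninfected rabbits maintain a galactomannan index above 3, and the cause has not been identified. Included in the model, they mimic failure and tend to push the estimated exposure upward. Excluded afterwards, they deplete groups that are already small. Baseline subtraction is unreliable because a nearly saturated assay conceals change.

The sera should therefore be handled in two sets. Eligibility samples are assayed immediately. The first is drawn during acclimatisation, before surgery, and judged against a prespecified cutoff, starting from 0.5 and checked against uninfected animals. Positives are confirmed on fresh serum and replaced if persistent. Obtaining twenty rabbits requires screening about 20/(1 − p), where p is the fraction failing in the first batch. A second sample is drawn within a day before inoculation and read before randomisation. Blinding is unharmed, as no treatments have yet been assigned.

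Response samples are drawn before the first dose, every one to two days, and at euthanasia. These may be frozen, coded and assayed together.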